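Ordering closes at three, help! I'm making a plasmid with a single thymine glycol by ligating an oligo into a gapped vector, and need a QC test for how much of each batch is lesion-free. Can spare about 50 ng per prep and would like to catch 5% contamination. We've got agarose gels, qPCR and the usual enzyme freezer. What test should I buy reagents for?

Buy Endonuclease III (Nth) and T5 exonuclease, and read out by qPCR. Nth nicks at thymine glycol and T5 destroys nicked plasmid, leaving lesion-free circles.

- Incubate 10 ng each with and without Nth for an hour at 37 °C, then add T5 to both for 30 minutes.
- Stop with EDTA, dilute 1:1,000 and amplify a backbone target in triplicate. A 4.3-cycle delay means about 5% of closed circles are lesion-free, and longer is cleaner.
- Run lesion-free plasmid to correct for background nicking, plus a 5% spike to confirm sensitivity.

Incomplete digestion mimics contamination, so retest failing batches with more enzyme. If T5 is unavailable, run 40 ng of Nth-treated plasmid on an ethidium gel, though the surviving 2 ng band will be borderline.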